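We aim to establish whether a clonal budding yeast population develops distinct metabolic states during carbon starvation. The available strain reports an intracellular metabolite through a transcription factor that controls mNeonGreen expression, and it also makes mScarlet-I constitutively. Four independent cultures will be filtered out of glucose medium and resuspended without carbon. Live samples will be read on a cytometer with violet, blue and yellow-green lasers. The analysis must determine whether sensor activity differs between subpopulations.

After glucose withdrawal, only a portion of a yeast population becomes strongly acidic, and in that portion mNeonGreen dims while mScarlet-I remains bright. Standard pKa listings obscure this difference, but estimates in yeast are approximately 5.4 for green and 4.0 for red. Taking the fluorescent fraction as 1 / (1 + 10^(pKa − pH)), a cell at pH 5 retains about 30% of its green signal and 90% of its red. Green/red could consequently show two states where promoter activity has one. Control-median scaling and fluorophore reversal both preserve this false separation.

**Primary readout.** We will replace the existing strain with one in which the sensor promoter drives mScarlet-I as the only red protein. Its response to an established stimulus will be confirmed before use. After excluding doublets and budding cells, we will calculate red fluorescence height / forward-scatter height (FSC-H) for every event. All conclusions about the sensor will rest on this quantity.

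**Controls.** Strains expressing each fluorophore constitutively will undergo the same filtration and starvation. We will accept the normalization only if constitutive red correlates with FSC-H and their quotient is unimodal. Bimodality in constitutive green will disqualify similar bimodality in the original sensor as metabolic evidence.

**pH measurement.** The red sensor strain will also express pHluorin2, which cannot share a strain with mNeonGreen because of spectral overlap. The pH index will be green emission under violet excitation divided by that under blue excitation.

**Comparison.** At four and eight hours, we will fit a two-component Gaussian mixture to this index in each culture, label the lower component acidic, and compare median red/FSC-H between components.

**Interpretation.** A metabolite explanation will be considered only for differences present in red/FSC-H. Even these may reflect unequal growth or expression variation that size does not capture. The quenching estimates are approximate, so we will judge the artifact from our controls and will not use the formula to correct data.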